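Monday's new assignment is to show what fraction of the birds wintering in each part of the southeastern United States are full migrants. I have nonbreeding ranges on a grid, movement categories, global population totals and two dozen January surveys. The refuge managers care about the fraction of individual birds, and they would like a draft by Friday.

Although they want individuals, my best starting estimate is simply full migrant species divided by all species in each cell. Multiplying by population over range area would look more relevant, but could hand whole cells to birds that are locally uncommon. That error usually outweighs whatever bias it fixes.

My simple fraction is biased if migrants are systematically more or less numerous than other species, so I'll compare log counts between categories within each survey. Unless population weights predict the surveyed fractions better for the same species, Friday's map stays unweighted.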